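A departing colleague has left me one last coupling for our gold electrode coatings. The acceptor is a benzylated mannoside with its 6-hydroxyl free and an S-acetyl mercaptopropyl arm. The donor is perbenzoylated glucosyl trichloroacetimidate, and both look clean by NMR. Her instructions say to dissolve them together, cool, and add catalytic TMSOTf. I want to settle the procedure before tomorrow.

The S-acetyl arm deserves a moment's thought. Thioesters can spoil thioglycoside couplings, probably because promoters such as NIS/TfOH or p-TolSCl/AgOTf attack their sulfur as well as the donor's. In that setting I would activate the donor first and add the acceptor afterward. Here, however, the donor is an imidate, activated by a little Lewis acid. No thiophilic promoter enters the flask, so I can follow her instructions as written.

I will coevaporate the acceptor and 1.2 equivalents of donor with toluene, dissolve them in dry dichloromethane, and give them half an hour over activated 4 Å sieves. At −20 °C I will add 0.1 equivalent of TMSOTf, then monitor by TLC while the mixture drifts toward 0 °C. When the acceptor has reacted, I will add just enough triethylamine to neutralize the acid, filter, and run a column.

Moisture is my main concern, since it hydrolyzes the donor. Routine characterization will cover the mass, the new anomeric signal, and the thioacetate methyl at about 2.3 ppm.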